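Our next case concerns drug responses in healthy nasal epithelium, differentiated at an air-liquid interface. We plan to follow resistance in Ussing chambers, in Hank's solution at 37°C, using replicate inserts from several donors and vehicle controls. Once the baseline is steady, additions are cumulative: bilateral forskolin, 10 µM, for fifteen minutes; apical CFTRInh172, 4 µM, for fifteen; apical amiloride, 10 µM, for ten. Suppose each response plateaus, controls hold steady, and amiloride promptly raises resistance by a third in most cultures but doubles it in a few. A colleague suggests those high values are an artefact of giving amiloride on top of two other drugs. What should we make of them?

Your colleague has a plausible mechanism in mind. ENaC, CFTR and the paracellular pathway conduct roughly in parallel, so closing CFTR first can make the subsequent loss of ENaC a larger fraction of what remains. Forskolin may also alter sodium transport, and steady vehicle controls exclude drift without testing either interaction.

However, every treated culture gets the same sequence, and each response has plateaued before the next addition. A rise of a third means that amiloride removed 25% of the remaining conductance, while a doubling means that it removed 50%. Pretreatment could shift both figures, but the cultures must still differ for it to separate them. The prompt step also fits ENaC block much better than a late effect of either earlier drug, and 10 µM amiloride is fairly selective.

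What does not cancel in a fold change is each insert's leak. As a rough illustration, removing 1 mS/cm² from a total of 4 raises resistance by a third, whereas removing the same amount from a total of 2 doubles it. Twofold differences in tightness or ENaC activity are quite credible in primary nasal cultures. Filter and solution resistance do not cancel either, but leaving them in shrinks the ratio. To turn a one-third rise into a doubling, you would have to oversubtract the blank by two thirds of the true tissue resistance, which is unlikely in reasonably tight cultures.

I would keep the high values as real amiloride responses, from cultures in which the ENaC pathway carries a larger share of conductance. Compare absolute conductance changes and the conductance left afterwards, by donor, to distinguish more ENaC activity from less leak. Report them as responses after forskolin and CFTRInh172. You would need an amiloride-first group only to claim the same magnitude in untreated epithelium.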